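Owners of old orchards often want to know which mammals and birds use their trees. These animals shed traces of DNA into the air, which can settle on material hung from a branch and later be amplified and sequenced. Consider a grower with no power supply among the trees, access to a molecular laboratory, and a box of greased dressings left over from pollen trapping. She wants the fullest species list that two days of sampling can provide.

A list made from those dressings could be about half as long as it need be, because captured DNA must also extract and amplify cleanly. Hang dry sterile cotton gauze and extract each piece whole with DNeasy Blood & Tissue. Treat these as one choice, since another kit can erase most of cotton's advantage. Adhesive PCR plate seals are a poor substitute, giving off-target bands that persist across kits and primers. The evidence is limited and does not separate material from collector size, so check locally with equal-sized pieces hung together.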